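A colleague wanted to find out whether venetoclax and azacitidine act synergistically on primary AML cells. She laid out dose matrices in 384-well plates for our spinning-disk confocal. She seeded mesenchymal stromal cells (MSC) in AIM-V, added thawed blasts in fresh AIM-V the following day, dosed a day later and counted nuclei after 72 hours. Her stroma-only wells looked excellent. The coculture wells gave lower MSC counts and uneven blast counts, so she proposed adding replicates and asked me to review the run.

Look at the vehicle images before adding replicates. Primary leukemia cells arriving in fresh serum-free medium can detach healthy stroma, leaving holes and mixed clumps that even confocal images will not segment reliably. Stroma-only wells stay intact, so they offer no reassurance. If detachment is strong, the synergy scores are unreliable and the run needs repeating.

The important change is to deliver the blasts in MSC-conditioned medium. Three days before thawing, rinse separate dishes of roughly 70% confluent MSC with PBS and give them AIM-V. Seed the assay stroma in AIM-V one day before thawing. On the day, centrifuge the dish medium and immediately suspend the blasts in the undiluted supernatant. Gently add 15 µL to the 30 µL already in each well, making one third conditioned medium. Dose after 24 hours as before.

Those volumes are an untested adaptation, and evidence for the benefit is limited. She should run several samples in both media, confirm that potencies agree wherever both layers hold, and keep inspecting wells before dosing and at readout.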